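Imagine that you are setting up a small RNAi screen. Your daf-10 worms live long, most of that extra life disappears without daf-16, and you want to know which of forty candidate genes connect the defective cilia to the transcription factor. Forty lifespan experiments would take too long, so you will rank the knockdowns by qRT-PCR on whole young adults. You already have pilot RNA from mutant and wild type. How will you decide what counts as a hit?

The usual choice is loss of sod-3 or mtl-1 induction, but daf-10 young adults have no such induction to lose. You could knock down the very gene you want and miss it.

What these animals mainly show is a fall in DAF-16-repressed genes. So use your pilot RNA to check dod-24, dod-17, C32H11.4 and ZK6.11, expecting roughly a quarter to a half of normal levels. Do check, because the evidence comes mostly from one allele at one age. With several reference genes and at least three biological replicates, average −ΔΔCt across these targets, keeping induced genes in a separate score.

Next, find out who controls them, since DAF-12 also contributes. Compare daf-16; daf-10 with daf-16 alone, and do likewise for daf-12. A marker reports DAF-16 if its fall shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

Now you can define a hit. It narrows the gap in those markers between mutant and wild type fed the same RNAi bacteria. Then you confirm it by lifespan.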